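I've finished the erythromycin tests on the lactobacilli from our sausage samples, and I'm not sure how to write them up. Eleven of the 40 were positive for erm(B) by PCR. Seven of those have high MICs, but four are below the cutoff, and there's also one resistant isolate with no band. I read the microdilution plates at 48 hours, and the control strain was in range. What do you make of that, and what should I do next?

This is a believable, publishable result, with genotype and phenotype agreeing in 35 of 40 isolates. I'd recheck the other five before interpreting them.

Restreak them and repeat the MIC and PCR from the same colony, which catches mixed cultures. Reading at 48 hours is standard, but confirm that you used LSM broth and the right EFSA cutoff for each species. An MIC within one dilution of the cutoff could fall on either side.

The four susceptible positives may carry an inactive or poorly expressed gene, or may not carry it at all, especially if their bands are faint. Trace DNA can give a band with the correct sequence even after restreaking. Compare them with a resistant positive by qPCR, normalised to a single-copy gene such as tuf. Carriers should have roughly one or more copies per genome, while a signal ten or more cycles late suggests a trace. In carriers, sequence all of erm(B) and its leader region. Inducible resistance is another possibility. Repeat the MIC after growth in subinhibitory erythromycin, around 0.05 mg/L, and run a D-test with clindamycin.

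For the resistant isolate, check that its DNA amplifies with 16S primers, then test for erm(A), erm(C), erm(T), mef(A) and msr genes. If those are negative, sequence domain V of the 23S rRNA gene for changes at positions 2058 and 2059 (E. coli numbering). Genome sequencing is the fallback, and could also replace qPCR for the other four.

If the results hold, report phenotypic resistance (8/40, 20%) and erm(B) detection (11/40, 27.5%) separately, listing species, MIC and genotype for each isolate and excluding any trace signals from the carrier count. Describe confirmed carriers among the four as erm(B)-positive but phenotypically susceptible. They still matter in food, because a silent gene may be transferable.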